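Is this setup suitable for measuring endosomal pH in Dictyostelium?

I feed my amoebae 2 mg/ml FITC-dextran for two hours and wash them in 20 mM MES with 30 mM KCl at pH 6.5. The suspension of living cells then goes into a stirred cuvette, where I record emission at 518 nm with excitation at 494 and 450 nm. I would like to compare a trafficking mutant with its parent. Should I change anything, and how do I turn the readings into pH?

You can keep your setup and use the ordinary ratio calibration.

Salt becomes a concern when Dictyostelium vesicles are isolated. Once directly exposed to more than about 25 mM monovalent ions, they can aggregate and lose acidity, sometimes beyond rescue by ATP. That work calls for low-salt HEPES/Tris with about 210 mM sucrose. The evidence from different labs is mixed, so run your own salt series at constant osmolarity if you ever move to isolated vesicles.

You are measuring living cells, though. Their endosomes are surrounded by cytoplasm, and their pumps have the cell's own ATP, so the isolation problem does not arise. Proceed as follows.

1. Grow both strains to a similar density in exponential phase and label them identically. Keep an unlabelled sample of each for background.
2. Wash away external dye with your usual buffer, and resuspend all samples at the same cell density.
3. Read them at growth temperature with gentle stirring. Keep the interval after washing short and consistent, because the dextran moves through the pathway and is eventually released.
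4. Subtract the unlabelled reading at each wavelength, then divide the corrected 494 nm signal by the corrected 450 nm signal.
5. Spin down an aliquot and read its supernatant. If external dye contributes appreciably, subtract that signal too and recalculate the ratio.
6. Measure the same batch of FITC-dextran in standards from about pH 4.5 to 7.5 with identical settings. Plot ratio against pH and interpolate your samples.
7. As a control, treat an aliquot with about 20 mM ammonium chloride in buffer near pH 7.5. The ratio should rise as the compartments become less acidic.
8. Repeat with independent cultures, and compare the strains using one value per culture.

The result is an average signal over all labelled compartments. FITC responds weakly below about pH 5, so treat values down there as approximate.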